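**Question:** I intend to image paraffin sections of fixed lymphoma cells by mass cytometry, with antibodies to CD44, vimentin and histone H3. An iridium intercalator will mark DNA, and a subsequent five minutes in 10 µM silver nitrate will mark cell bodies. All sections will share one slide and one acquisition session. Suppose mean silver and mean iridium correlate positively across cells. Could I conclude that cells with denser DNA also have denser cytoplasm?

**Best answer:** Batch differences are the obvious objection, but a single slide and session largely dispose of that.

The difficulty is that you would be correlating two stains that have had the chance to meet. If they form a common deposit, every cell beneath it gains both signals at once. The measurements then rise together without any biological link.

For your pair, that pushes the correlation upward, toward the very result you hope to interpret. So no, the conclusion would not follow.

Silver nitrate applied over an iridium intercalator can leave mixed flakes under the conditions you describe, and these produce a positive correlation across cells. How they form is unresolved. Silver still stains whole cells meanwhile, so the preparation can look successful.

On any sections already treated, overlay the two channels and look for shared flakes, remembering that the iridium values are suspect too. For the real experiment, skip silver altogether. Define cell bodies from the scaled and averaged CD44 and vimentin channels, and verify that per-cell iridium tracks histone H3 before analyzing it.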